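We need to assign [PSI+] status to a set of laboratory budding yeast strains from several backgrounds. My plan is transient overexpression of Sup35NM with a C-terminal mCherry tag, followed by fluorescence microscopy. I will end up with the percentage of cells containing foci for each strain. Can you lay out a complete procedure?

The most important change is to use Sup35NM-GFP. Across backgrounds and prion variants, [PSI+] cells usually look diffuse with the mCherry fusion. An occasional strain shows foci fairly often, but others would be wholly misclassified. Functional checks miss this, because the fusion still enhances suppression and toxicity and still induces the prion.

If you require red, take Sup35NM-TagRFP-T with a Leu-Asp linker. Its foci resemble GFP's, though that comes from images in a single background. Expect either fusion to increase toxicity in [PSI+] cells.

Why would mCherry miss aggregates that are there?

The cause hasn't been established. Unboiled lysates show less fluorescent aggregate and more fluorescent fragments on gels than with GFP. Those fragments might remain soluble and mask foci. Alternatively, the intact fusion might join existing aggregates poorly, although that fits its prion activity less well. Degradation alone doesn't predict failure, since the TagRFP-T fusion is also heavily degraded. Neither deleting PEP4 or PRB1 nor adding MG132 rescues mCherry. The failure is known with a Pro-Arg linker, so check any other linker as in step 2.

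1. Induce known [PSI+] and [psi-][pin-] strains with your unknowns, matching construct, conditions and, where possible, background. With CUP1, use 50 µM copper sulfate. Compare the fractions with foci.
2. Run any other reporter beside GFP in those controls. It must give clear foci about as often in the positive and remain diffuse in the negative. If both lack foci, check induction and the positive's status.
3. Include [psi-][PIN+] cells, in which these fusions induce [PSI+]. Rings mark new aggregation, but dots can also be new.
4. Verify status in uninduced cultures. With a suitable nonsense marker, test whether suppression is lost after three passages on 4 mM guanidine hydrochloride.

Record negatives only from runs whose positive control worked, and repeat with GFP any that depend solely on mCherry.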